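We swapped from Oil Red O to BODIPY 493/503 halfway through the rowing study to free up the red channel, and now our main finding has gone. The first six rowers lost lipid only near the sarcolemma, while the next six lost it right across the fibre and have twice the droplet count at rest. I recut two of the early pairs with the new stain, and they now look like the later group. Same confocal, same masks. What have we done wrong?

Your recut points to the stain: Oil Red O can make depletion across the fibre look purely peripheral, and it would bias all six rowers alike. The same biopsies now behave like the later ones, which argues strongly against a difference between rowers. I'd provisionally trust the loss across the whole fibre and drop the claim of preferential peripheral use for now.

There are three explanations worth considering:

- Most likely, Oil Red O missed small or faint interior droplets against its high background. That would lower the resting count and hide their loss with exercise. It may also stain membrane lipids near the edge, exaggerating the peripheral share.
- Its solvent, particularly if you used isopropanol, may have extracted, fused or displaced droplets. Aqueous BODIPY staining largely avoids this.
- Less likely, BODIPY is overcounting background membranes or autofluorescence, especially if you carried over the old threshold. Set a new one using controls and apply it uniformly.

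To distinguish these, take serial sections from one early pair. Stain one with each dye, treat a third with the Oil Red O solvent alone before BODIPY, and include unstained and solvent-delipidated, BODIPY-stained controls. Compare droplet sizes and counts by distance from the sarcolemma. Extra small interior droplets with BODIPY suggest a detection difference, while their disappearance after solvent indicates extraction. Spots that persist in the controls are background.

Then recut all twelve pairs and stain them with BODIPY, keeping each rower's samples on the same slide and mixing early and late rowers within runs. Fix promptly in 4% formaldehyde, avoid Triton, and stain at about 1 µg/ml for 20 to 30 minutes in darkness. Image within a day, before counts fall, at fixed settings and low laser power. Scan the red channel first, since strongly illuminated BODIPY can convert to a red emitter.

Analyse blind, reporting area fraction, number and size by region and fibre type, and test the region-by-time interaction, because a preference may survive. Check both 2 and 5 µm bands, as the narrower may better represent subsarcolemmal lipid. Don't pool the stains or apply a conversion factor. If tissue is short, report the eight BODIPY pairs. BODIPY is the better choice but isn't proven unbiased, so use electron microscopy for confirmation if you have suitably fixed samples.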